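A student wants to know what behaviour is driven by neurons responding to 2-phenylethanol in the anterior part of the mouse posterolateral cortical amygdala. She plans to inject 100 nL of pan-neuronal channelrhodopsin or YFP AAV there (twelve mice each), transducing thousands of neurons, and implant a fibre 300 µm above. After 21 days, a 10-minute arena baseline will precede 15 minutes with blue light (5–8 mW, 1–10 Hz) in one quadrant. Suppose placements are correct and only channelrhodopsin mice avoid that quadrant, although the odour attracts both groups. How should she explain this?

Start with what else the procedure does to this tissue. The injection and fibre cause damage, AAV can inflame, and blue light is visible and slightly warming. However, pulses at 5–8 mW should heat little, and your YFP mice share all of these without avoiding the quadrant. The baseline accounts for existing place preferences, and attraction to the odour in both groups shows that surgery and expression have spared that behaviour. The avoidance therefore comes from activating channelrhodopsin.

Could driving thousands of neurons in synchrony produce behaviour that a naturally sized ensemble would not? It could contribute, although 1–10 Hz is a modest rate. For numbers alone to explain the result, extra activity would have to reverse attraction into avoidance, and nothing here shows that. Stimulating fewer cells at random would also leave a larger problem untouched.

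That problem is which cells you activate. A pan-neuronal virus selects by location, whereas neurons responding to 2-phenylethanol are a sparse minority, mixed among cells with other tuning and other projection targets. Your light recruits those neighbours too, including inhibitory cells and any that drive aversion. Since they greatly outnumber the odour's ensemble, they could easily determine the behaviour even if that ensemble promotes approach.

I would report that broad activation of the anterior posterolateral cortical amygdala is sufficient to cause avoidance under these conditions. This does not conflict with attraction to 2-phenylethanol, because light and odour activate different populations, and it does not tell you what the odour-responsive neurons drive. To find out, tag them during odour exposure, for example using Arc-CreER or Fos-TRAP mice with Cre-dependent channelrhodopsin injected at the same site. Then repeat the quadrant test alongside mice tagged with no odour and mice with a similarly sparse, random set of labelled cells.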